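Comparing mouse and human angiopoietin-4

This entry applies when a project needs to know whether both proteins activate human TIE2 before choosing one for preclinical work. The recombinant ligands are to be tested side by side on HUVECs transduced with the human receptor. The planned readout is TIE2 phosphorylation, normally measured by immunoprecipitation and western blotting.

1. Include microscopy, because mouse Angpt4 activates junctional TIE2 despite blotting weakly.
2. Expose confluent monolayers to each ligand at 500 ng/ml for one hour. Run unstimulated and ANGPT1 controls to establish baseline and responsiveness.
3. Stain phospho-Tyr992 and total TIE2, since their ratio corrects for receptor abundance.
4. Measure that ratio confocally at a few hundred junctions per condition across repeats, choosing cells randomly to avoid bias.
5. Keep blotting human ANGPT4, which reads clearly. Record the mouse protein as active if its junctional ratio exceeds baseline.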